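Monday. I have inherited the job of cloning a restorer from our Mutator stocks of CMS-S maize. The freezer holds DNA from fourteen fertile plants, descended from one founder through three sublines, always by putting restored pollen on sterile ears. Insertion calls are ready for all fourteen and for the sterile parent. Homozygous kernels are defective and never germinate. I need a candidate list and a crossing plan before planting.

My first impulse is to ask what all fourteen share. But what does fertility guarantee? It tells me that the successful pollen grain had some restorer. Knockouts at many loci will do, and every one of these crosses selected for new ones. A plant could be fertile without the founder's insertion, and more reads would never put it there.

I therefore need room for absences from the start. The exception rate is poorly known, so I will try e = 0.05. Treating plants as independent, a perfect-match rule fails with probability 1 − (1 − e)^14, which is about half. I want the smallest allowance with cumulative binomial probability above 95%. One absence gives about 85% and two give 97%, so my cutoff is twelve of fourteen, after removing the sterile parent's sites.

Next I will lay the absences over the pedigree. A replacement restorer would be inherited, so a whole subline missing an insertion counts as one possible event, even if that means five plants. I will rank by concordance and carry the near misses forward alongside any perfect hits.

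This summer I will genotype bigger families, update e and recheck each noncarrier by PCR. Then I will cross those plants with known heterozygous carriers, all in S cytoplasm. About half defective kernels would mean allelic restorers, which counts against the candidate. Normal kernels would mean a different restorer, and the candidate survives.

Several survivors may be linked, even across tens of megabases. To separate them, I will pollinate a carrier with a normal-cytoplasm nonrestorer, find recombinants and see which insertion stays with roughly 50% starch-filled pollen.

Finally, I need independent alleles that restore fertility and fail to complement the kernel defect. If a 5′ untranslated region insertion does nothing, I will call it inconclusive, since the gene may still work.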